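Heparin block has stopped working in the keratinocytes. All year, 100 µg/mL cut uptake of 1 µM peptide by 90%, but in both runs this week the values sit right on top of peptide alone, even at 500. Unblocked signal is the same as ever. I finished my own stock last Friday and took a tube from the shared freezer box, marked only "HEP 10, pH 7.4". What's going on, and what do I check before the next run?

That tube is probably HEPES. "HEP 10, pH 7.4" reads naturally as 10 mM HEPES buffer, whereas heparin is usually labelled in mg/mL or U/mL and rarely with a pH. Adding buffer would give exactly what you see: normal uptake and no inhibition at any dose, starting when you changed tubes.

Set it aside and ask whoever stocks the box. For a quick check, add a few microlitres to dilute toluidine blue or azure A, with known heparin and water as controls. Heparin turns the dye from blue to purple, while HEPES leaves it blue. Comparing serial dilutions also helps catch the next possibility, which is very dilute heparin. If "10" means 10 U/mL, that is only about 50 µg/mL in the tube, some 200 times weaker than a 10 mg/mL stock.

Whatever the result, make fresh heparin sodium at 10 mg/mL in water or PBS, ideally from the same unfractionated product you used before. Filter sterilise it and freeze aliquots labelled with the full name, units and date. On the next plate, run 1 µM peptide alone, with fresh heparin at 10 and 100 µg/mL, and with the shared tube at the volume you used for 100. Include untreated cells and keep your usual preincubation. If fresh heparin restores the 90% block, you can carry on.

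Only if fresh heparin also fails would I look at the protocol, particularly whether heparin now gets washed off before the peptide goes on, and then at any change of peptide batch or medium. Record this week's blocked wells as invalid because of an unverified reagent. The peptide-only values should still be usable.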